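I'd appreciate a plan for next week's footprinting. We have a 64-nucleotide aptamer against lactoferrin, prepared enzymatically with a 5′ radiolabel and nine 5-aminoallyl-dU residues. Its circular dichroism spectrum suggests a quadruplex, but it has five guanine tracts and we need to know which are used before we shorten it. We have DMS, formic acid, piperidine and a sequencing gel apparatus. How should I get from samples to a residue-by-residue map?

Build your band key before doing any chemistry, and include the nine aminoallyl-dU residues, written here as X. Expect formic acid to reveal A, G and X, and DMS to reveal G and X. The standard key would treat X as a silent thymine. You would then slip one purine toward the 3′ end at each X in the ladder, and might eventually trim away the wrong tract.

**Prepare the key.** Enter each A, G and X with its position, n, and its labelled product length, n−1. Highlight any X bordering a tract, where it could imitate an unprotected guanine.

**Fold and probe.** Anneal equal portions in 50 mM lithium chloride and 50 mM potassium chloride. Expose them to roughly 1% DMS for two minutes at room temperature, reducing the treatment if necessary to leave most strands intact. After quenching and precipitation, incubate in 1 M piperidine for 30 minutes at 90 °C.

**Run the gel.** Add a formic acid/piperidine ladder from the same modified preparation, an untreated sample and one given only piperidine. Bands at X in that last lane mean that cleavage can occur without DMS or acid. Their absence does not rule out X bands elsewhere.

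**Assign positions.** Match a distinctive cluster to your key and work in both directions, as the smallest fragments may be gone. Adenines are strong only in the ladder. Resolve bands shared with the lithium lane into G or X from the sequence. Before continuing, make sure the readable ladder tallies with A+G+X.

**Measure protection.** Remove background, scale by total lane signal and take 1 − (potassium/lithium) for guanines alone. Display the X positions separately.

Knowledge of X cleavage is thin and purely qualitative, so I cannot predict how dark these bands will be. If a tract remains ambiguous, footprint an all-thymine copy and look for which bands vanish, without expecting identical migration.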